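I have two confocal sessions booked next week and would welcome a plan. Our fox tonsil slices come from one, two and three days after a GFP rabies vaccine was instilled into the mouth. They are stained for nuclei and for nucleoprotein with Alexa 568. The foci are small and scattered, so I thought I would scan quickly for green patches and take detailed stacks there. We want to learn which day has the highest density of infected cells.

Run your overview scans at 561 nm and choose stacks from the nucleoprotein signal. After day 1, that protein builds up and some infected cells show no green, so navigating by GFP could shift your apparent peak earlier. Within the stacks, accept all nucleated cells whose cytoplasmic nucleoprotein passes a cutoff from unvaccinated and secondary-only slices. Divide by everything surveyed, including blank areas. Note GFP last, as a property of cells already counted. Observations of this effect are limited, so tabulate the nongreen share daily to see its extent.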